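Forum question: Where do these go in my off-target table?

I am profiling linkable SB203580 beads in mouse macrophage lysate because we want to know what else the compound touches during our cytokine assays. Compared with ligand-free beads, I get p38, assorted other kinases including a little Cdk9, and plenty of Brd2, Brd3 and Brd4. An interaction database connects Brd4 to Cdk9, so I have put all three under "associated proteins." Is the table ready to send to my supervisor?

Best answer: Change those three rows to "putative direct binder, probably through its bromodomains; indirect capture not excluded."

Kinase inhibitors can sit in bromodomain acetyl-lysine pockets, even when they contain no familiar acetyl-lysine mimic. Your ligand is known to enrich this trio, as are chemically unrelated ones such as VI16743. The database link also explains too little. Brd4 recruits Cdk9-cyclin T through a C-terminal motif that Brd2 and Brd3 lack, yet you recovered them as well. Filing them as partners could hide targets that matter to your assays.

Keep the word "putative," because the bead evidence for this ligand is enrichment alone. To check it, run three separate dose series in your lysate, using free SB203580, a BET bromodomain inhibitor such as JQ1, and a selective Cdk9 inhibitor. Free SB203580 only establishes specificity, since partners leave along with their targets. If JQ1 removes the Brd proteins, and they stay behind when Cdk9 is displaced, direct binding is supported. If one follows Cdk9 off the beads in the kinase-selective series, that supports indirect capture for that protein.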